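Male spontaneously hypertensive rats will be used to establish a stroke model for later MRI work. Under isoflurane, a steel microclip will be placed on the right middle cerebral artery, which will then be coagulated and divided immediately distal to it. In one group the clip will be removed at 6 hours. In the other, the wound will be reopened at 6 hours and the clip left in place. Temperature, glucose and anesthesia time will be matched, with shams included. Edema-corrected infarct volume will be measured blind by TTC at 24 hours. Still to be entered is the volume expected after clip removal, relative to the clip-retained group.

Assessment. The expected volume depends on whether taking off the clip restores blood to tissue that is still alive. In a conventional temporary occlusion, the clip is the only obstruction and the artery beyond it remains patent. Here the artery is also coagulated and divided immediately downstream. Removal at 6 hours therefore admits blood only to a blind stump, and the cortex remains dependent on the same collateral supply in both groups. Both are permanent occlusions.

A branch arising between the clip and the division could reopen, but the two sites are adjacent, leaving almost no length for one. Recanalization cannot bridge a severed vessel. Nor would a small return of flow be likely to rescue much: spontaneously hypertensive rats have poor leptomeningeal collaterals, and their cortical infarcts are largely committed within the first few hours. Additional swelling or hemorrhage from late reperfusion is equally unsupported, since the territory is not reperfused.

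The second operation could itself alter injury through cooling, isoflurane exposure or cortical handling. However, both groups are reopened, with temperature, glucose and anesthesia time matched. Lifting the clip might occasionally disturb the stump, while leaving it might cause slight local pressure, but neither should shift the mean appreciably against a large cortical infarct. By 24 hours TTC should delineate that lesion clearly, and blinded, edema-corrected measurement favors neither group.

The steel matters for the eventual imaging, because a retained clip would distort the signal near the lesion and might move in the magnet. That gives removal a practical purpose, but it has no bearing on the present endpoint, which involves no scanning. These groups test whether the clip can be retrieved without changing the lesion.

The entry should read approximately 100% of the clip-retained volume, a ratio of 1.0, with any observed difference expected to reflect variation between animals. Confidence is high, because the forecast follows from the anatomy of the operation, and the comparison can proceed as designed.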